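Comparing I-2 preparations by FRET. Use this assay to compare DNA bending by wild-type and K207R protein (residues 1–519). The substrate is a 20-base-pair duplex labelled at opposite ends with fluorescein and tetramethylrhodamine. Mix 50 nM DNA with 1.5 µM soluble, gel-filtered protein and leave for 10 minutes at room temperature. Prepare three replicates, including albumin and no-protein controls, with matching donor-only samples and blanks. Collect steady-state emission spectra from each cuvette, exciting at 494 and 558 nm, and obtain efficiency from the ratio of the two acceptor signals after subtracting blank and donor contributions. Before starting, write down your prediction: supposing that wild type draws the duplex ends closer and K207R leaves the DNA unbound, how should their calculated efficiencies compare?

Transfer efficiency falls steeply as the dyes move apart. A straight 20-base-pair duplex is about 7 nm long, and this dye pair transfers half its energy at roughly 5 to 5.5 nm. Free DNA should therefore give a low efficiency, roughly 0.1 to 0.2 depending on the linkers. Drawing the ends even 1 nm closer would about double that value.

Could adding protein mimic this rise through dilution, bleaching or scattering? Excitation at 494 nm gives acceptor emission that includes transferred energy, whereas excitation at 558 nm reports the acceptor directly. Both signals come from the same molecules in the same cuvette, so differences in DNA concentration or acceptor brightness cancel in the ratio. Bleaching during a few cuvette scans should be slight, and losing fluorescein, the more fragile dye, would lower the apparent efficiency. Soluble, gel-filtered protein at 1.5 µM, about 0.09 mg/mL, scatters little light into the emission band, and blank subtraction removes that background. The matching donor-only samples account for the fluorescein tail beneath the acceptor peak. None of these effects could reasonably produce a substantial rise confined to wild type.

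The calculated efficiencies should thus follow the distance between the ends. Wild type is in 30-fold excess over DNA, and every duplex it bends contributes more sensitised acceptor emission. The measurement averages over bound and free molecules, so the size of the increase depends on both the fraction bound and the extent of bending. With K207R, the DNA stays free and keeps its original shape, as it should with albumin.

**Prediction: wild type will give a higher calculated efficiency than K207R, which will match the albumin and no-protein controls within replicate error.**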